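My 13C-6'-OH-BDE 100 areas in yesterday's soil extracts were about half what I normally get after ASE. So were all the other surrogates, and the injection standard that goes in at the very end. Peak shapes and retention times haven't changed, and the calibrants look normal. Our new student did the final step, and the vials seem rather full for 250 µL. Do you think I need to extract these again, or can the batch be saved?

The batch can almost certainly be saved without re-extracting. It looks as though the extracts were made up to about 500 µL. The injection standard fell along with the surrogates, which extraction losses can't explain, and the full vials fit a twofold dilution.

Ask the student which pipette and setting they used, and compare a vial with identical ones holding 250 and 500 µL. Then check the surrogate to injection standard area ratios. If those are normal, so are your recoveries.

- Where peaks are comfortably quantifiable, report the results as they stand. Isotope dilution cancels the final volume, so don't apply a factor of two.
- For weak peaks and non-detects, either roughly double the reporting limit or concentrate to 250 µL under gentle nitrogen and reinject. Avoid dryness, restore the usual solvent composition if it is a mixture, and don't add more injection standard.

If the volumes turn out to be right, matrix suppression is the next suspect, since it would also spare the calibrants. Dilute one extract fivefold: areas that fall much less than fivefold confirm it, and dilution or further cleanup should fix it.

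Note the deviation in the batch record, and leave a vial marked at 250 µL on the bench for next time.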